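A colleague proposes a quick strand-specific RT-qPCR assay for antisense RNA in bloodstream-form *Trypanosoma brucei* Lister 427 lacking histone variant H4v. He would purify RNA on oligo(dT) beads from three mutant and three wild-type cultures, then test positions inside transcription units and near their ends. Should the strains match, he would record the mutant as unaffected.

Most people would reach for those beads, but they select polyadenylated RNA. In sequencing of these cells, H4v loss nearly doubles antisense only after rRNA depletion, while loss of DNA base J gives termination-site peaks only after poly(A) selection. If qPCR inherits that blind spot, he would clear an affected mutant.

He should first split each DNase-treated sample into stranded poly(A) and rRNA-depleted libraries, then divide normalized mutant antisense by wild type within each type. He should build his assay around the fraction and positions that show the change.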